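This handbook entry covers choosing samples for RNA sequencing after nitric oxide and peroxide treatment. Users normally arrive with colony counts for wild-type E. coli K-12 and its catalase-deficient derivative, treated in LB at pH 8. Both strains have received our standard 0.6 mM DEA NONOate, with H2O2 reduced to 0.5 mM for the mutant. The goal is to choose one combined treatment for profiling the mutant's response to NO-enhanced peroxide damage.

Survival in this mutant reflects opposing NO effects, since sensitization through blocked respiration saturates at low doses while excess NO protects.

1. Retest with 0.06 mM donor and 0.5 mM H2O2, because the standard dose mainly adds catalase inhibition, which is useless here.
2. Include 0.15 and 0.6 mM donor, plus untreated and single-agent controls, because exposure varies between setups.
3. Calculate log10[S(both) / (S(donor) × S(H2O2))] from surviving fractions, S, to isolate the interaction.
4. Sequence at a dose giving clearly negative values, because 0.6 mM may mask the damage you want to profile.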